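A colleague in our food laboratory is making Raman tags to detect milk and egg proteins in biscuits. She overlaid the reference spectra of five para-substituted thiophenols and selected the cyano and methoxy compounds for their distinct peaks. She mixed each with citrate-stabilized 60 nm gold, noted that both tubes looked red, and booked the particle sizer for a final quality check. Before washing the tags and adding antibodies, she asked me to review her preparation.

Most people would begin as she did, by finding peaks that do not overlap. However, the reporter also determines how much negative charge remains once it has displaced citrate. Retained charge follows electron withdrawal, expressed by the Hammett constant σp, rather than affinity for water. Methoxy, at −0.27, is a donor. Such a batch can look acceptable until it is centrifuged and then lose most of its dispersed gold.

She should sort her candidates from highest σp downwards and take the first two with separable bands. Keeping cyano (0.66, 2225 cm⁻¹) and replacing methoxy with nitro (0.78, 1336 cm⁻¹) achieves this. Switching to hydroxy or amino would make matters worse.

Her quality check also needs changing, because a sizer misses aggregates that have already settled. She should spin and resuspend the tags beside an uncoated sample, then confirm matching absorbance near 539 nm. Any violet tube or black sediment means rejection. This check matters because σp is only a guide, established with few compounds under one set of conditions.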